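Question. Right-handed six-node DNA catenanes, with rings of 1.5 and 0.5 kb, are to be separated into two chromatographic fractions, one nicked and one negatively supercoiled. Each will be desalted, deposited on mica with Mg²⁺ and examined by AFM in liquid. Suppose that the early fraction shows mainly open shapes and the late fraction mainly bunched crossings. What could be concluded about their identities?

Model answer. Appearance is being used as a proxy for internal strain, in an object that has another reason to fold and has been confined to a plane. Confinement can redirect strain into a form that is invisible, leaving the other reason to account for most of what is seen.

On this surface, much of a small ring's linking deficit can pass from writhe into twist, so few plectonemes remain. Bunching may instead reflect the positive writhe induced by right-handed catenation, which a nicked ring probably accommodates more easily than an underwound one. Calling the early fraction relaxed could thus misidentify both.

The images alone would establish only that the fractions adopt different shapes on mica. In similarly small four-node catenanes, the nicked form is the more clustered. That gives reason to suspect that the late fraction is nicked, although six nodes may behave differently.

To decide, treat a portion of each fraction with a nicking enzyme and run treated and untreated portions on a gel. Only the supercoiled fraction should shift. Image the same portions, scoring shapes before excluding untraceable molecules. If the early fraction shifts and becomes more clustered on nicking, its open molecules were the supercoiled ones.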